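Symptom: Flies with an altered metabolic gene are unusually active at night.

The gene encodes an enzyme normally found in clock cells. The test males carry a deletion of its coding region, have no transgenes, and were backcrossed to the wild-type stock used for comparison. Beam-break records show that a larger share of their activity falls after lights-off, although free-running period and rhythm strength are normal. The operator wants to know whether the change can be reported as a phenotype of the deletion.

Diagnosis: A day/night shift with an intact clock needs special care when a protein is overexpressed with tim-Gal4. Even unrelated proteins can produce that pattern, and driver-only and UAS-only flies cannot expose it, so the protein must be compared with others expressed from the same driver. These males, however, carry a deletion and no transgenes. They make no driven protein, so there is no expression burden to control for. The ordinary comparison with matched wild-type flies is the right one.

Action:

1. Confirm the deletion by PCR, and rear mutant and wild-type flies on the same food at similar density.
2. Load about 32 age-matched males of each genotype, spreading both across the monitors so that position does not track genotype.
3. Record them together for five days in light-dark, followed by at least four days in constant darkness. Remove dead flies from the analysis by the same rule in both groups.
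4. Find each fly's mean day activity, D, and mean night activity, N, and calculate (D − N)/(D + N). Do this separately for each lighting condition, using subjective day and night in darkness.
5. Examine D and N on their own, since a lower index can come from quieter days, busier nights or both.
6. Compare the genotypes with a two-sample test, such as Welch's t-test, and give the difference with its confidence interval. Report period and rhythm strength alongside it.

Resolution: If the difference holds, report that the deletion changes how activity is divided between day and night. As with any mutant, an independent allele strengthens the link to the gene, and a whole-animal deletion does not show which cells are responsible. There is no reason to add flies expressing lacZ or luciferase, because they would control for a manipulation that this experiment does not contain.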